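Dear colleague,

A molecule can look scarce because the place where its detector binds is covered. Amyloid fibrils grown with a certain amphipol polymer barely light up their usual dye, although electron microscopy shows plenty. Possibly the polymer coats the grooves that the dye needs.

Similarly, one antibody underreads the lipid carrier ApoE on blots when it bears sialic acid sugars, which may obstruct its site. Trimming them off raises the signal without adding any protein.

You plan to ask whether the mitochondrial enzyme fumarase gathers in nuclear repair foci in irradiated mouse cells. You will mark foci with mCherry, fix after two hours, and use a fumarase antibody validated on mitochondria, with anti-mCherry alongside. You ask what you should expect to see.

You are also carrying a detector into new molecular surroundings, where its site may be obscured. Neighbours in a focus could act like the polymer or sugars, making occupied foci look empty. Expect bright mitochondria, but I can't predict the foci.

My suspicion comes from p32, whose antibody can stain mitochondria, nucleoplasm and cytoplasmic clumps while missing nuclear puncta, cause unknown. Anti-mCherry would establish penetration alone. So make GFP-tagged fumarase without its mitochondrial targeting sequence, keeping the epitopes, and stain irradiated cells with your own antibody in far-red. Green foci without matching stain would mean that the assay is blind. If GFP never enters foci, the antibody remains unvalidated there. Trust a negative only when both signals are enriched together in this control.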